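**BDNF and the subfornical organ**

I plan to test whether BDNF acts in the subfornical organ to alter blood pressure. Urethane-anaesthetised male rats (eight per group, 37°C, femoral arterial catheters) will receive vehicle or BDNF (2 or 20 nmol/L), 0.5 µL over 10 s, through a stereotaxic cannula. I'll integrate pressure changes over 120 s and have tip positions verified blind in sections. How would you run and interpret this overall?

A 0.5 µL bolus fills a sphere about 1 mm across, larger than the subfornical organ, so some will reach adjacent tissue and the third ventricle. Could that produce a response by itself? Vehicle rats receive the same volume at the same speed, so mechanical effects drop out of the comparison. For spread to mislead you, BDNF would have to reach another cardiovascular site at an active concentration within two minutes. You are giving only 1 or 10 fmol, leakage into CSF is heavily diluted, and a protein this size diffuses roughly 0.1 mm in that time. The immediate neighbours are largely fibre tracts, and the paraventricular nucleus is a couple of millimetres away. Spread is therefore an unlikely explanation for a prompt response.

I would run it as planned. Randomise treatments, wait for stable anaesthesia and pressure, and record a few minutes of baseline. Integrate the baseline-subtracted mean arterial pressure over 120 s, giving one signed value per rat, and compare each dose with vehicle using ANOVA and Dunnett's test. Define a hit before unblinding, and report misses separately, since they provide a useful check on localisation.

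A prompt change beyond vehicle at verified sites, especially one that grows with dose, would support BDNF acting in the subfornical organ to alter pressure in anaesthetised males. No difference would mean no detectable acute effect at these doses.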